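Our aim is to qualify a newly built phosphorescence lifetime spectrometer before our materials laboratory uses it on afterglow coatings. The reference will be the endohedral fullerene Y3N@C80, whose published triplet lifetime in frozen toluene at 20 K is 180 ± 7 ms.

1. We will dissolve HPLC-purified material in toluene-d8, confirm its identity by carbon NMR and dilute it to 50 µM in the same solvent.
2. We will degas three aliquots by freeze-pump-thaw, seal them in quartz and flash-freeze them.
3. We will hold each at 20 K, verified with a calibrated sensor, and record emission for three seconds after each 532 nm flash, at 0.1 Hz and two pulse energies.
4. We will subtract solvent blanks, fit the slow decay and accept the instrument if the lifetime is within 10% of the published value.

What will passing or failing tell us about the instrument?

The published lifetime belongs to Y3N@C80 in ordinary toluene, while the outline carries the deuterated NMR solvent through to the optical measurement. The comparison tests the instrument only if that substitution, and the rest of the preparation, leave the true lifetime alone.

Most ways of losing the triplet look well controlled. Degassing and sealing remove oxygen, which barely moves at 20 K anyway. Thermal return to the emitting singlet makes temperature important, but that is verified. Two pulse energies should expose heating or triplet annihilation, and blanks cover emission from the quartz and solvent. Dilution and flash freezing limit aggregation, while three aliquots should reveal erratic freezing. Three seconds spans more than sixteen lifetimes, and ten seconds between flashes leaves essentially no triplets behind.

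The excitation can also be lost to vibrations of the surrounding solvent. Bonds from carbon to hydrogen vibrate at higher frequencies than those to deuterium and accept electronic energy more readily, so deuteration tends to lengthen lifetimes. I am tempted to dismiss this because the cluster sits inside a cage, but the excited state involves the cage itself, which touches the solvent. The fullerene also has no hydrogens, so toluene supplies the only such vibrations nearby.

Very weak coupling would be enough. A lifetime of 180 ms means a total decay rate of about 5.6 per second, and removing just 0.5 per second takes it to the upper acceptance limit of 198 ms. I expect any isotope shift to be toward a longer lifetime. I cannot say how large it would be, but I have no grounds for assuming it is under 10%.

As written, then, neither outcome is decisive. A long reading could fail an accurate instrument, and a pass could hide an instrument that reads short. I would keep toluene-d8 for the NMR portion only and prepare the three optical samples from a separate portion of the same purified batch in ordinary toluene. With that change, passing would be good evidence that the spectrometer measures decays of around 180 ms to roughly 10%, and failing would be a sound reason to investigate it.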